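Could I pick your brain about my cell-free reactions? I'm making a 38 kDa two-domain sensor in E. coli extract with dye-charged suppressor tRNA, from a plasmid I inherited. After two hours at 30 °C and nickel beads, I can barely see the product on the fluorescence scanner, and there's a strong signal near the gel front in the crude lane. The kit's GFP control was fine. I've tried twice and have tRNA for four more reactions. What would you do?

I'd sequence the plasmid before using more tRNA. Confirm an in-frame TAG at the intended site, an in-frame His tag, the right promoter and ribosome binding site, and a final stop that isn't TAG. The signal at the front is probably free dye or dye-amino acid, which is common even in successful reactions. GFP only shows that the extract works.

Then I'd proceed as follows:

1. Express a version with a sense codon replacing the TAG, which needs no tRNA, and check total and soluble fractions by anti-His blot. If expression is poor, repurify the plasmid and try an AT-rich start to the coding sequence. If it is insoluble, try 20 to 25 °C.
2. Run any saved crude, flow-through and boiled beads beside the eluate. A 38 kDa band in the flow-through calls for less imidazole and diluting out the extract's DTT. If it stays on the beads, elute with 300 mM imidazole.
3. If the protein expresses well, spend one reaction on your construct and one on a known amber control. If both fail, suspect the tRNA, which deacylates readily and should be thawed on ice and added last. If only yours fails, move the TAG within the first ten or so codons, or try an RF1-free system.

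Save the last two reactions for the fix, at half volume.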